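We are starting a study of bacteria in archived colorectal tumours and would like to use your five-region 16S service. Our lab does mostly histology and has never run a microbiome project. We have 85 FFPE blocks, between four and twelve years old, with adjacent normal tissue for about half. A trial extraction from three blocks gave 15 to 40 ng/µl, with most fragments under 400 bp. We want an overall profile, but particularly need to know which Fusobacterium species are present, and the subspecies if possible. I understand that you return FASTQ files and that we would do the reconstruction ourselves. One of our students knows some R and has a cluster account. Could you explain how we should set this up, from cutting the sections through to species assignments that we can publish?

Your DNA looks suitable for these short amplicons. Fusobacterium species calls are realistic, but subspecies will need a separate assay. I would pilot about ten blocks spanning the age range.

1. Discard the first few sections, then cut about five 10 µm curls into sterile tubes, avoiding the water bath. Change blades and clean with bleach followed by ethanol between blocks.

2. Use one FFPE kit lot, with overnight proteinase K digestion and crosslink reversal. Keep tumour and normal pairs together, mixing block ages across batches.

3. Include extraction and PCR blanks in every batch, tissue-free paraffin controls and a mock community, since contaminants can dominate FFPE profiles.

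4. Quantify by Qubit and confirm submission amounts with us. Most DNA will be human, so check bacterial load by short-amplicon 16S qPCR. Aim for about 100,000 read pairs per sample, and reserve half of each extract.

5. Have your student run Sidle, the QIIME 2 implementation of SMURF, with our primers and SILVA, starting with the mock. Screen for contaminants with decontam in R.

6. Check Fusobacterium calls against type strains, reporting ties as groups. Combining regions usually sharpens calls, but uneven amplification can add spurious candidates. If calls stay vague, also run each region alone, checking any shorter list against the other regions' reads. Confirm key species by qPCR, which also often works on blocks that fail profiling.

7. For subspecies, sequence a short, discriminating fragment of a gene such as rpoB. State your taxonomy version, since F. nucleatum subspecies are increasingly treated as separate species.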